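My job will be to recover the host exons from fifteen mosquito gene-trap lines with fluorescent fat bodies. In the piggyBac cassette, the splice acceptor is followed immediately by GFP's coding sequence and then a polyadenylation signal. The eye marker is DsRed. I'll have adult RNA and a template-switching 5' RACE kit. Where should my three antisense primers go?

Ordinarily I'd put them shortly after the acceptor. That entrusts detection to one small region, and any version of the target without it would read as missing. I'm reminded of the membrane dye DiI, which outlines cells yet can miss unusually thin tubules, possibly through uneven partitioning.

For a trap to fool me that way, my primers would have to sit in something dispensable. With a linker or internal ribosome entry site they can: splicing to a cryptic acceptor near the reporter removes that stretch and leaves the fluorescence. This cassette has no such stretch. What follows the acceptor is GFP itself, and a message that had lost a substantial piece of it wouldn't produce the glow.

The ordinary placement stands. I'll reverse transcribe from about 250 bases after the acceptor, nest at about 150 and 75, and sequence the products.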